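When a marker outlives the circumstances that put it there, detecting it mixes past with present. After an antibody attack on mouse motor nerve endings, the protein scaffolding can fall to pieces that still stain brightly. Counting stained endings then overestimates how many remain intact, so microscopists look for unbroken branches.

Similarly, natural killer cells grown with activated T cells come away wearing the T cell marker CD3, and can be thrown out as the wrong cell type. Dyeing them before mixing provides an independent identity. In each case, a perfectly real signal is attributed to the wrong state of affairs.

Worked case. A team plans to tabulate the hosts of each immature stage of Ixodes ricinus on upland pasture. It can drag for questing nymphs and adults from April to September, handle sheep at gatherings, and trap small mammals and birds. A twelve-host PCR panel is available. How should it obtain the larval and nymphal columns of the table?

The easy scheme would assign each tick's host DNA to its latest meal. But digested blood, like broken scaffolding, can remain detectable, and an adult, like a killer cell, can bear the mark of an earlier contact. Larval hosts would leak into the nymphal column. Wild ticks cannot be dyed beforehand, and signal strength won't date a meal, so the separation must come from sampling.

Larval host DNA can persist across two molts, with or without detectable DNA from the nymphal host. Fill the larval column from questing nymphs, assaying each extract in triplicate. Fill the nymphal column from nymphs found feeding on animals. Put questing adults in a third column, "stage unresolved", retaining both hosts in mixed ticks when controls are clean and cross-reaction is excluded. Because laboratories have had mixed results, check for carryover in ticks of known feeding history before ever merging those last two columns.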